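In human Nav1.5 expressed in HEK-derived cells, a day of mexiletine exposure followed by washout raises peak sodium current in the F1760A mutant, but not in Y1767A. F1760 is the classic residue for acute local anesthetic block, so it is the obvious one to mutate when asking whether this slow enhancement depends on the local anesthetic binding region. Testing F1760A alone, however, misses the dependence on nearby Y1767.

Empagliflozin raises wild-type current in these cells, and Y1767A removes that response too. Here the mutants are less clearly separated, because F1760A leaves an uncertain, possibly partial response.

Why Y1767 matters is not established. The drugs may bind it and act as chaperones. Alternatively, the mutation may alter folding, trafficking or gating so that current cannot rise even with drug bound. In dystrophic mouse myocytes, empagliflozin's effect requires forward trafficking, but that does not demonstrate direct binding.

A workable design is as follows.

1. Include wild type and Y1767A, with F1760A alongside if you can. Split each transfection between drug and vehicle.
2. Incubate for 24 hours and wash out before recording. For tsA201 cells in 10% serum, 100 µM mexiletine or 10 µM empagliflozin works. These are total concentrations, and serum binds some empagliflozin.
3. Use 15 mM external sodium and a holding potential of −146 mV, corrected for junction potential. Record full current–voltage curves, because an activation shift can hide a small rise at a single voltage.
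4. Confirm that wild type responds. If it does not, change the preparation or dose before interpreting the mutants. Without serum, 10 µM mexiletine or 1 µM empagliflozin raises peak current in dystrophic adult mouse myocytes, but not in healthy ones.
5. Compare drug with vehicle current density, nesting cells within transfections. Test the construct-by-treatment interaction, since significance in one construct and not another does not show that they differ.

The mutant pattern is known for only one concentration of each drug, and F1760A is not known to keep the full mexiletine response. Whether the pattern holds for other drugs, in cardiomyocytes or in other sodium channel isoforms is open, so test both residues there. The advice concerns slow enhancement and does not displace F1760 for studying acute block.

Do not dismiss the binding region because F1760A still responds. Test Y1767A, and if it responds less than wild type, conclude that the residue matters. Check the mutant's surface expression and gating for other explanations, but even normal results do not prove that the drug binds there.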